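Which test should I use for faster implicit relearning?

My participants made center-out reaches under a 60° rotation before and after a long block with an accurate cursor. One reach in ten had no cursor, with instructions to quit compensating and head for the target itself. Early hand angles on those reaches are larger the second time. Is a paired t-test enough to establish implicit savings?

No test can separate what those trials mix together. Their change is roughly the implicit change plus some fraction of the change in aiming, and remembered aiming surges early in relearning. Occasional lapses could explain your whole effect.

Rerun both exposures with the cursor locked 15° off target, telling participants to ignore it and reach straight. Verify each with a final block of about ten cursor-free cycles. If relearning comes out smaller, compare it with first-time learners given equal accurate-cursor practice, since that feedback weakens subsequent adaptation by itself.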